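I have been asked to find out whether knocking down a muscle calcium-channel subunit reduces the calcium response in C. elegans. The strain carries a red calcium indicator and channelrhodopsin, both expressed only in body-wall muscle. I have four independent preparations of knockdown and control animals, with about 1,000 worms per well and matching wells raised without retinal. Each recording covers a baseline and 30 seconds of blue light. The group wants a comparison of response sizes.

When motor neurons drive the response, pooled muscle calcium can peak normally despite severe vesicle-loading or priming defects, probably because the muscle becomes more excitable. That would call for two minutes of stimulation and a score for the decline of the peak-normalised trace. Our channelrhodopsin is in the muscle itself, though, so the stimulus bypasses transmitter release, and vesicle supply does not limit it. Peak height answers the question I was given. I will subtract the blue-light offset, confirm that the retinal-free wells are flat, and compare peak ΔF/F₀ across the four preparations.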